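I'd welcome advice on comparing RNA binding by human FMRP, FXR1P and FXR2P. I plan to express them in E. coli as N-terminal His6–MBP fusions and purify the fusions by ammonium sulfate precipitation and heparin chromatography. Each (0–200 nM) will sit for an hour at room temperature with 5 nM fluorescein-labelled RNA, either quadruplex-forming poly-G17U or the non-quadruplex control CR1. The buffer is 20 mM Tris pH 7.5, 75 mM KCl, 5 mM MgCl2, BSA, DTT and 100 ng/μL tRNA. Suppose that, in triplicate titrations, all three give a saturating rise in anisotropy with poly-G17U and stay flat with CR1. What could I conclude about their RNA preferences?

A rise in anisotropy reports slower tumbling of the labelled RNA, so the first question is which part of the fusion binds it. His6–MBP is common to all three proteins and could in principle produce a shared result. However, MBP is a somewhat acidic sugar-binding protein with no appreciable RNA affinity, and the histidines are mostly uncharged at pH 7.5. The tag would have to bind poly-G17U at nanomolar concentrations, ignore CR1 and withstand roughly 4 μM tRNA, an 800-fold excess over probe. That is very unlikely, and a tag-only titration would be simple confirmation. The flat CR1 curve also argues against fluorescein binding or a viscosity effect.

The second question is whether the two RNAs report binding equally. A dye on a flexible end can remain mobile in a complex, making CR1 binding less visible. Still, attaching a fusion of over 100 kDa to a short RNA usually gives some rise, so completely silent tight binding by all three proteins is improbable. Weak binding suppressed by tRNA is more plausible and is consistent with a preference.

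Finally, the probes differ in base composition as well as folding. The 75 mM KCl supports quadruplex formation, but this pair alone cannot separate recognition of the fold from recognition of a G-rich sequence. That limits the explanation of the preference without undermining it.

The supported conclusion is that FMRP, FXR1P and FXR2P all bind poly-G17U in preference to CR1, consistent with shared recognition of G-quadruplex RNA. CR1 binding is undetectable up to 200 nM under these conditions. Fitted dissociation constants are apparent values in the presence of tRNA, and need a quadratic fit if they approach the 5 nM probe concentration. Attributing the preference specifically to the fold would take a further comparison, such as a 7-deazaguanine version of the probe.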